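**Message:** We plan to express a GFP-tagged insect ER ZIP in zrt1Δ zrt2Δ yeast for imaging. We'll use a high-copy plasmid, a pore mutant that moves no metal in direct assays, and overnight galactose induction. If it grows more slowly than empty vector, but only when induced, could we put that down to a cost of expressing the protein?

**Reply:** With a carrier on an internal membrane, apparent toxicity can be the result of cargo piling up where it is delivered. An active ER ZIP can slow this strain, probably by sending excess zinc into the cytosol, so blaming expression can mean overlooking transport.

For that to happen, metal has to pass through the protein, and your mutant passes none. It cannot be carrying zinc out of the ER.

So yes, the ordinary reading holds. Report an expression-associated growth defect. If it interferes with imaging, shorten the induction or move to a low-copy plasmid, and use the lowest expression that gives a clear signal.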